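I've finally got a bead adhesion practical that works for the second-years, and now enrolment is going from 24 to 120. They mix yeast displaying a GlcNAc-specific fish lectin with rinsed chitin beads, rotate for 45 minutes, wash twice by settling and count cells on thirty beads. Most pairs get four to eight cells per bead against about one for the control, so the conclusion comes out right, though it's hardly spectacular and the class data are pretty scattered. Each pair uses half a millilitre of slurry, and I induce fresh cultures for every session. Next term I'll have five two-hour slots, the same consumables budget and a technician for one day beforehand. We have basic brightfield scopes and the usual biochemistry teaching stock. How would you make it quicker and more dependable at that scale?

I'd use far fewer beads with a higher cell concentration, and supply the whole week from one tested batch of yeast. Students only count thirty beads, so most of that slurry just spreads the bound cells more thinly.

1. Give each pair 100 µL of slurry, split between test and control. Sixty pairs will then use the same 6 mL as twelve do now.
2. Pilot a partial chitinase digestion of the beads. If your lectin needs terminal GlcNAc, rinsed beads may offer too few accessible chain ends, and cutting creates more. Borrow or buy a little *Trichoderma* chitinase and, as a starting guess, try 0.1 to 1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash well, since released sugars compete. Test both strains against untreated beads too, and if contrast improves, prepare the week's batch with the mildest effective treatment that leaves beads intact.
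3. Bind in about 200 µL, flicking every couple of minutes. Before term, try OD600 values of 2, 5 and 10 for 10, 20 and 30 minutes, and choose the quickest combination that keeps the control low.
4. Include 0.1% BSA and 0.05% Tween 20 in your usual buffer to reduce background, keeping calcium if the lectin needs it.
5. Induce both strains once and refrigerate them. Displayed proteins often last a week, but test yours at that age in the pilot. If binding fades, induce a second batch midweek.
6. Start the cultures yourself so they're ready for the technician, who can prepare beads, match cell densities, check binding and aliquot five sessions' worth plus spares.
7. Standardize washing at three 1 mL washes, each with a timed settle just long enough to drop the beads, removing liquid to a marked line. Uneven carryover of free yeast is a likely source of your scatter.
8. Provide a photo showing what counts as bound, and have students score the first thirty medium-sized beads in coded samples. Support the coverslips on strips of tape to avoid crushing the beads.

Allow roughly 15 minutes for briefing, 30 for setup and binding, 15 for washing and 30 for counting. That leaves half an hour to pool results, plotting each pair's test and control means.

If the contrast stays modest in the pilot, try inducing at 20 °C, which often improves display. Keep some good pilot photographs too, so a pair who lose their beads still have something to count.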